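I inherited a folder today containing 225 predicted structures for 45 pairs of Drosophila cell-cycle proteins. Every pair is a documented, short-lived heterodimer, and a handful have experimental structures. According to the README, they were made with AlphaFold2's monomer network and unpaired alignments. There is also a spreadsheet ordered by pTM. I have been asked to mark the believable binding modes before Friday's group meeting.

These files come from handing two chains to a network trained on single ones, without matched sequences linking the partners. It usually folds both well, and when docking fails it often leaves them scarcely touching. That is probably why interaction energy sorts such models better than confidence does.

Could I just substitute interface pLDDT in the spreadsheet? That would find the superb models, but I also want the reasonably close ones, and there it hardly improves on pTM.

So I need an energy column. Raw clashes would distort it, which means running FastRelax first, with backbone and side chains constrained to where they started and no ramping. Then I'll take the REF15 cross-interface energy from InterfaceAnalyzer and pencil in anything around −16 or below. Good confidence earns an extra tick, while lukewarm confidence won't remove one.

Other groups have had mixed results, so I'll check that energy really wins, and where the threshold falls, on our solved pairs and similar ones. On Friday I'll call the survivors probably correct, without claiming to have found each pair's best model.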